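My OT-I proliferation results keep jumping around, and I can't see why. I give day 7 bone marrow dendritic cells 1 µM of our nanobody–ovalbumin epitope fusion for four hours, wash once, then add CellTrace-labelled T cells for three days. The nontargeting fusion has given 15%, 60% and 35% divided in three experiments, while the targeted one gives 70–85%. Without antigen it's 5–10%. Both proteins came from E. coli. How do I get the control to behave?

Your dose is probably too high. At 1 µM, dendritic cells take up plenty of untargeted protein, and one wash leaves variable carryover that OT-I cells readily detect. Titrate both fusions tenfold from 1 µM to 1 pM, wash three times, and compare the curves. A 30 minute pulse on ice also favours targeted binding.

Next, suspect free epitope from degraded protein. Pulse lightly fixed dendritic cells, alongside a peptide control. If the fusion still stimulates, repurify by size exclusion, which also removes aggregates, and freeze single-use aliquots.

Endotoxin could add variability by activating the dendritic cells, so measure both preparations and clean them up to below about 0.1 EU/mL in culture. If scatter persists, standardise the dendritic cell harvest and plate 10,000 per 50,000 T cells.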